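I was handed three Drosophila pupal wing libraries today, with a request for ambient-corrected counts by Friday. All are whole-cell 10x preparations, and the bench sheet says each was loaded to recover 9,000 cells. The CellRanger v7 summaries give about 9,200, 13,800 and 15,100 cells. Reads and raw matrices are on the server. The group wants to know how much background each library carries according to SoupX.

Can I trust those totals? Equal loading should hardly give me thousands of spare cells in two libraries. SoupX divides a cluster's counts of markers it should not express by the counts expected if all its RNA were ambient. A cluster of empties would score near one, which could push my answer up severalfold and erase real expression.

So I will look at log UMI histograms before anything else. Wherever the surplus comes with a second, low hump, I will rerun with `--force-cells=10800`, the target plus 20%. I need to see some of that hump afterwards. Otherwise I may have cut into wing cells and must go higher. The first library can stay as called if its histogram looks clean.

Each rerun then gets its own threshold at its own dip, since depths differ. I will drop whatever lies beneath, unless trial clustering reveals distinctive markers, then recluster and estimate against the untouched raw matrix.

That 20% is only a lightly tested starting point. I will also try 10,000 and 11,500, and correct once the estimates agree.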